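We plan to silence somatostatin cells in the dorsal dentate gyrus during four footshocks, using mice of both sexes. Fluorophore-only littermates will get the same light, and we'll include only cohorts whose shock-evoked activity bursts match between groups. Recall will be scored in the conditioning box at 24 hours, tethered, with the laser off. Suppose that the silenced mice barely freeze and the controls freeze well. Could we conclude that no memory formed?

Best answer: Many would ask whether the mice felt the shocks, but matched activity bursts address that. I'd look at how the brain's condition changes between the two days. An artificial state can be built into a memory, so that the animal needs it back in order to remember. Testing without it then confuses inaccessible with absent.

Your silencing frees some granule cells from dendritic inhibition, and those probably become favoured members of the memory. With inhibition restored, the box may fail to activate them, and you would blame formation for a retrieval problem. Labs disagree in their findings here, so treat it as a possibility to test.

So no, that result would show only poor natural recall. Before the laser-off session, silence the same cells again, with unchanged wavelength and power and no shocks: two minutes off, three on, two off. Use both the conditioning box and a distinctly new one, counterbalanced. Somatostatin silencing can bring out freezing even in a new place, but some manipulations seem to need the original context too.

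Subtract first-period freezing from freezing under light, and compare with your littermates and with opsin mice shocked without light. A reversible rise that depends on pairing shows a stored fear association, though not necessarily one that includes the context. If every test is poor and silencing is verified, you can write "consistent with impaired formation or consolidation".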